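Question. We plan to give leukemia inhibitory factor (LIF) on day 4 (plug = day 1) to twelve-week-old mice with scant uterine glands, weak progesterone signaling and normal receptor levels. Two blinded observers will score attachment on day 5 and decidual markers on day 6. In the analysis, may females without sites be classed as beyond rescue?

Model answer. Impaired subjects get just one chance, timed for healthy ones, so any that mature slowly will be counted as failures. Aged rat brain slices likewise seem poor at weakening synapses if stimulated early, but largely catch up within hours.

Here LIF may precede adequate progesterone priming, making that classification too pessimistic. Such a uterus can reject day 4 rescue yet respond on day 5, though the evidence comes from one line.

Find when Ihh, Hdc and Fst approach day 4 control levels, and give 50 µg LIF then, with vehicle controls. Compare decidua at equal times after attachment. If they remain defective, test longer priming through diapause: ovariectomize on day 4, supply progesterone daily from day 5, and give estradiol with LIF on day 9.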